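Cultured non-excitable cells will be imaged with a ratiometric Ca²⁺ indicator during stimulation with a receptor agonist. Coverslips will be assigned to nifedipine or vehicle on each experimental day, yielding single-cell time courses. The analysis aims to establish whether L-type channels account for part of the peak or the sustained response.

Each trace reflects everything the cell has encountered, including the blocker. Nifedipine can elevate Ca²⁺ unaided at 1 µM, so pretreated baselines may distort agonist amplitudes. How widely this happens is poorly established.

We will therefore first require entry during depolarisation with 50 mM KCl, osmotically balanced by removing NaCl. Next, recordings will cover two drug-free minutes and the complete five-to-ten-minute wash-in. Ratios minus their pre-drug mean will be compared with vehicle. Agonist data will count as a channel test only if that interval is flat. Otherwise, we will validate another blocker class.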